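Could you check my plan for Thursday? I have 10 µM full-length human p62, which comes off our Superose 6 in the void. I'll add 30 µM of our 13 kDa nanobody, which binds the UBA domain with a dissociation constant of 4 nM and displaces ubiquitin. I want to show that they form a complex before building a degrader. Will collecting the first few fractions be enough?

Collect through the free-nanobody peak, because your complex could elute much later. UBA binding can disassemble p62 even with PB1 untouched, outweighing the added 13 kDa.

First run assembly-defective p62 K7A/D69A and nanobody separately. Then check the mixture's fractions on gels, concentrating on the mutant's position and slightly earlier. Full-length p62 arriving there with nanobody, as the void empties, indicates a bound, disassembled receptor.

Only one nanobody underlies this warning, so yours may differ. If it does disrupt assembly, your degrader may work only on densely clustered targets.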